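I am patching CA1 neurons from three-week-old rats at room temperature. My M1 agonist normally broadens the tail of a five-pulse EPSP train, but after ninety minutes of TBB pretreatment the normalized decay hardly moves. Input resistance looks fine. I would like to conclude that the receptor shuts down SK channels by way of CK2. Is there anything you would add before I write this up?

Measure SK current directly before making that claim. TBB alone can slow decay, even in apamin, so your agonist could still be closing SK channels without visibly broadening the train. Neither normalized values nor input resistance would reveal this.

Voltage-clamp vehicle and TBB cells, stepping from −50 to +10 mV for 100 ms. Collect tails before agonist, during it, and after adding 100 nM apamin. If CK2 is required, TBB should push (I_agonist − I_apamin)/(I_baseline − I_apamin) toward 1. Not every lab sees the same thing, so check your unnormalized starting time constants too.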